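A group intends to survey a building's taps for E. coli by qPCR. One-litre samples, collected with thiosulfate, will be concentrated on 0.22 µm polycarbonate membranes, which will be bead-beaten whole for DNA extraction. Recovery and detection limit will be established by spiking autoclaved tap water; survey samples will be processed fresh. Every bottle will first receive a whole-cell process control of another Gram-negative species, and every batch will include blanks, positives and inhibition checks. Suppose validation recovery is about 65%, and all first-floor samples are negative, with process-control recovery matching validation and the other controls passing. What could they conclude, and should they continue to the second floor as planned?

A negative result is informative only if E. coli in the bottle would have reached the reaction and amplified. A 0.22 µm membrane retains the cells, and bead-beating it whole avoids losses from trying to wash them off. Thiosulfate stops residual chlorine from acting after collection.

Could validation in autoclaved water flatter the method? Autoclaving removes disinfectant, kills resident organisms and can precipitate minerals, so fresh water might filter or extract differently. But every survey bottle receives whole cells before processing, and their recovery matches validation. That tests the actual water through filtration, lysis and amplification. Together with the passing inhibition checks, it leaves little room for a substantial matrix effect.

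Might the control species behave differently from E. coli? Somewhat, but E. coli recovery was established directly, and another Gram-negative organism is a reasonable monitor of whether that performance carries over. E. coli is not difficult to lyse mechanically, and the positives show that its own assay is working. Nothing here suggests a loss that would affect the target while sparing the control.

Does 65% recovery undermine the negatives? It means that a few cells could be missed, as could also happen when only part of an extract enters the reaction. A detection limit established by spiking water already includes those losses. Detection of DNA from dead cells would complicate a positive result, but it gives no reason to doubt a negative one.

What remains is the scope of the claim. They can conclude that E. coli DNA was not detected in the sampled first-floor taps at the time of collection, at the validated limit per litre. That does not exclude lower concentrations, intermittent contamination or other organisms. Nor does it answer for the second floor, whose taps have their own branches and fixtures, which is a good reason to sample them.

They should report the first-floor results in those terms and continue to the second floor with the protocol unchanged.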